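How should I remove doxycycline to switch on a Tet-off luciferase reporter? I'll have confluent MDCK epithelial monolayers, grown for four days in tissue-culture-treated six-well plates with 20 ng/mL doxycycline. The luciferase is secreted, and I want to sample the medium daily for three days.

Best answer: Any removal method sends liquid over cells that must remain in place, so ask whether the flow can beat their hold. Liquid nitrogen poured straight onto a feeding aphid, for instance, tends to knock it off its leaf. Something comparable probably explains why rinsing Tet-off 293T vector producers tends to give poorer, more erratic multi-day yields.

But that depends on weak adhesion. Established MDCK monolayers grip culture plastic tightly, withstand ordinary rinsing, and are slow to release even in trypsin.

Use the standard washout. Aspirate, rinse twice with 2 mL per well of warm PBS containing calcium and magnesium, and add doxycycline-free medium. Change it again a few hours later to clear drug released from the cells, then sample daily.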